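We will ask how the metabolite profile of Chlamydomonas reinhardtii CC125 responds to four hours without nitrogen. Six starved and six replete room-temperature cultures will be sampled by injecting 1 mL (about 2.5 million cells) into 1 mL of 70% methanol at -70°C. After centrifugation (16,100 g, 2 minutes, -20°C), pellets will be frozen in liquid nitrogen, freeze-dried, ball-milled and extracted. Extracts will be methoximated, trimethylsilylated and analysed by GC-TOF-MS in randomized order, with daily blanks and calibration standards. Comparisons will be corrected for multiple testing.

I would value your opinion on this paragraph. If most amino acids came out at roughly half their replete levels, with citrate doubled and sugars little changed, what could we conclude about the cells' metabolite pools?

Let's follow an amino acid from cell to peak. First it could be consumed during harvest, but we inject straight into cold methanol, giving a 35% mixture well below freezing. Turnover slows sharply, with no wash during which the cells could change state.

Next it could leak into the supernatant we discard. To fake a halving, starved cells would have to retain only half the fraction that replete cells do, while keeping their sugars and appearing to gain citrate. CC125 has a wall, though the membrane is the real barrier, and the exposure is brief, cold and fairly dilute. Some loss is plausible, but such a large, selective difference after four hours is unlikely. A little medium also stays with the pellet, but ordinary Chlamydomonas medium supplies neither amino acids nor citrate.

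How much material is in that pellet? Replete cultures might outgrow starved ones by a few tens of percent, as a rough estimate, so we normalize to cell count or biomass at harvest. A smaller pellet would lower everything together, however, and could not produce this pattern.

Then we dry, mill, extract and derivatize. Some material stays in the debris, some glutamine and glutamate cyclize to pyroglutamate, and arginine partly appears as ornithine. These conversions complicate individual assignments, but should affect both groups similarly and largely cancel in each compound's ratio.

So, for changes that survive correction, we can conclude that most measured free amino acid pools fell to about half, citrate roughly doubled, and the measured soluble sugars changed little. That fits continued amino acid use with little nitrogen coming in, and reduced demand for carbon skeletons. These are relative, whole-cell pool sizes, so they don't establish fluxes, and steady sugars don't exclude accumulating starch, which we left behind in the debris.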